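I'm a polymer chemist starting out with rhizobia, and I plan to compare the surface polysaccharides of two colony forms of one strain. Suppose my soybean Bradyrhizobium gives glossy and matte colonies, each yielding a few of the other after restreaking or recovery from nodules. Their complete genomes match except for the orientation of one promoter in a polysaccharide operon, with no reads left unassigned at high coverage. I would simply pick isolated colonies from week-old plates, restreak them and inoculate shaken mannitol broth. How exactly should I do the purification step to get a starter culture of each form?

The first issue is whether the minority colonies are passengers that better purification could remove. A second organism hiding in the slime is unlikely, because one abundant enough to appear on ordinary streaks should have left unassigned reads. Sticky cells of the two forms could still found a colony together. However, conversion in both directions, together with a single inverted promoter, points strongly to reversible switching. Detergent washes or many extra streaks would therefore not be expected to give a permanently pure line.

What matters next is whether switching outruns the growth of a starter. With a doubling time of roughly eight to twelve hours, a week-old colony represents about fifteen to twenty generations. If "a few" means around two percent, switching runs at about one per thousand cells per generation. Another ten to fifteen generations in broth would add only a percent or two, too little to obscure a substantial polysaccharide difference. Unequal growth could enlarge that fraction, but even a ten percent growth advantage would only double or triple it over this interval.

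The ordinary procedure is therefore very likely to be sufficient. Touch the top of a well-isolated, uniform colony of each form with a sterile loop and streak it across four quadrants of yeast extract mannitol agar, using a fresh loop for each quadrant. Incubate at about 28 °C for a week, or a few days longer if the textures are not yet distinct. Pick an isolated, unsectored colony from that plate into a few millilitres of mannitol broth and shake at 28 °C until it is moderately turbid.

The one worthwhile addition is to plate a dilution of each culture at harvest, so that every polysaccharide sample has a known proportion of glossy and matte cells. Otherwise, pick, restreak and inoculate as planned.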